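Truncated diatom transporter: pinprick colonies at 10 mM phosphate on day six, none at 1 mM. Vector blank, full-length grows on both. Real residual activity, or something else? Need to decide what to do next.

Probably real residual activity, given the blank vector and phosphate dependence, provided the pinpricks appear evenly wherever you plated cells. A few scattered colonies would suggest suppressors or contamination, while growth only in the densest spot suggests carried-over phosphate.

1. Restreak several pinpricks on 10 mM beside the vector. Uniform, equally slow regrowth supports weak activity, fast growth suggests a suppressor or full-length contamination, and no regrowth suggests stored phosphate.

2. Run the deciding test in parallel by retransforming sequence-verified plasmid into fresh cells. Take four independent transformants, wash them, starve them of phosphate for four to six hours, and spot tenfold dilutions on 0, 1, 3, 10 and 20 mM at matched pH. Include vector, full-length and ideally a transport-dead version of the truncation. Bag the plates and read to day ten. Dose-dependent growth in all four, above the negative controls, means it is real. If your strain lacks all five transporters, add matched plates with 1 mM glycerol-3-phosphate, which supports basal growth and may make weak activity clearer. The vector grows on these too, so look at about day three for an advantage over it that depends on phosphate.

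3. If it repeats, compare protein level and localization with full-length, since less protein at the surface can look just like lower affinity. Use radiolabeled phosphate uptake if you need to claim a kinetic change.

If neither series shows an advantage, treat the truncation as having no detectable rescue, and try a high-copy vector or a shorter deletion. Should your strain carry GAL-PHO84, keep precultures on galactose, so you aren't selecting suppressors before the assay starts.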